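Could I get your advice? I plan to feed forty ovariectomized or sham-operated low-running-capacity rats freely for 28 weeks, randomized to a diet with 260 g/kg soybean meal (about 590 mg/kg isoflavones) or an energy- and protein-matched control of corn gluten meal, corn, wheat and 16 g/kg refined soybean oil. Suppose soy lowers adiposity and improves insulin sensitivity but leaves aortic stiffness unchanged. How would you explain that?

A rat eating roughly 15 to 20 g of the soy diet nightly takes in about 9 to 12 mg of isoflavones. Gut bacteria convert daidzein to equol, and the liver and fat receive repeated pulses of weak oestrogens, alongside soy protein and the products of fermented carbohydrate. These tissues can adjust fuel handling within days to weeks.

The control rat also eats a soy product, which might seem to blur the comparison. Refined oil contains negligible isoflavones, however, so it cannot approach that exposure, and the metabolic differences show that the diets are distinct.

Before measurement, the rat may wait through a fast while circulating isoflavones decline, and an excised aorta loses them altogether. That could hide a brief relaxation of vascular muscle, but any structural change built over 28 weeks would survive such a wait. The aortic wall experiences mainly pulse after pulse of pressure, carried by elastin that is scarcely replaced and collagen that turns over slowly. Better insulin sensitivity need not alter either, especially without marked hypertension or hyperglycaemia to relieve.

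The likeliest explanation is therefore a tissue-selective benefit: soy reduces fat storage and improves insulin action, partly through the lower adiposity, without measurably changing aortic mechanics. Oestrogen receptor signalling is plausible, but the benefit belongs to the soybean meal diet as a whole, since amino acids and fibre also differ. Comparing ovariectomized and sham controls will show whether there was excess stiffness to prevent, and with about ten rats per group, a small vascular effect remains possible.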